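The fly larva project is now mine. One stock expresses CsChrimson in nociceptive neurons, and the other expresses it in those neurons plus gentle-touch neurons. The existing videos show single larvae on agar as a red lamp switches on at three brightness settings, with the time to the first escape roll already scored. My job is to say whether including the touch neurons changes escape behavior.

Ordinarily I would plot latency against brightness, but every setting here shares an abrupt onset. That tends to synchronize the neurons and could mask a difference that emerges when they are recruited gradually. I need to vary the light's time course too.

I'll counterbalance square pulses with linear ramps, I(t) = Imax × t/T, under a fixed lamp, stopping at the first roll. I'll start with T = 15 s and tune Imax so the quicker stock rolls after a second or two, then apply that ramp to both. Each larva should get at least seven ramps, two minutes or more apart.

Keeping track of individuals lets me calculate a median and a coefficient of variation (SD/mean) for each. I'll compare stocks on both, since the difference could lie in consistency. Failures to roll get counted and censored at the cutoff.

This reasoning rests on limited mouse work and may not transfer. My pilot must check for drift over repeats and for responses in opsin-negative larvae, and desensitization could still complicate late rolls.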